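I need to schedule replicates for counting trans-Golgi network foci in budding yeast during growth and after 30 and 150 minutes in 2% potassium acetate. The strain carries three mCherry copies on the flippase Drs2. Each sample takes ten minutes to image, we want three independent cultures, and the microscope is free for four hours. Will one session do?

Before fixing times, I note that I'm counting an organelle through a label while changing the cell's metabolism. If the label lets go, every replicate undercounts alike.

Acetate does set such traps. Peripheral Golgi proteins can be released, and weakly expressed GFP-Snc1 inexplicably goes diffuse, although GFP-Snc2 still lights up the compartment. Either could cost me a session.

But release needs a protein that merely binds the membrane's surface, and Drs2 crosses the bilayer ten times. It is known to stay in foci in most cells under this treatment, and nothing in my count relies on Snc1.

One ordinary session will do. I'll image the three growing samples first, start their starvations fifteen minutes apart, and return to each at 30 and 150 minutes, finishing with about twenty minutes spare.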